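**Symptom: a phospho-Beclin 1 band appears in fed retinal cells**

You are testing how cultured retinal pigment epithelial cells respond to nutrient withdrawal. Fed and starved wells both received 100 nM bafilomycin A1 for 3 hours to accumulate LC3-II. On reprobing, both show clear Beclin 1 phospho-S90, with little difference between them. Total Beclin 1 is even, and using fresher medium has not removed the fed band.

**Likely cause:** Bafilomycin at this exposure can trigger S90 phosphorylation despite ample nutrients, masking the starvation response. N-acetylcysteine prevents this, suggesting a role for reactive oxygen species.

**Fix:** Repeat with fed and starved wells that receive no bafilomycin. Calculate phospho-S90 over total Beclin 1, and take the starved-to-fed ratio from those wells only.

**Check:** The evidence is sparse and may not extend to retinal cells. Compare fed wells with and without bafilomycin, then test whether a 1-hour pretreatment with 5 mM N-acetylcysteine removes the difference.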